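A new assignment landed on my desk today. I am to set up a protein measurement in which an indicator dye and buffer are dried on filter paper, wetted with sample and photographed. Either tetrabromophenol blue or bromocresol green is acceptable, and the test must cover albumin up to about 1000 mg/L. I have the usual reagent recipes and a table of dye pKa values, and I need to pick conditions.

The table tempts me to go acidic, but dried on paper these dyes can respond two to three times more steeply about a unit above their customary pH. I'll begin with tetrabromophenol blue at pH 4 (100–250 mM citrate) or bromocresol green at pH 5 (10 mM). As the evidence is slim, I'll bracket that by one unit each way in a single triplicate run, letting slope and linearity outrank blank colour. Then I'll adjust buffer strength in my real matrix, because excess flattens or bends the curve and too little lets buffered samples read high.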